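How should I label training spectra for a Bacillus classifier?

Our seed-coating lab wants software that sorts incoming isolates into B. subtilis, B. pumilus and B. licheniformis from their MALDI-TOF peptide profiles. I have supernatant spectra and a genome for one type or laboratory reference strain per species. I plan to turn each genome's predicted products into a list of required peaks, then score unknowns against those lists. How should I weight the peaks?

Best answer: Rebuild the lists before weighting anything. Type and laboratory strains can carry a lipopeptide cluster without showing its product, so your rules could reject the B. pumilus type strain itself for lacking pumilacidin.

Label each strain by what you measure, add several isolates per species, and run confirmed producers alongside. Sample LB, tryptic soy and glucose–glutamate cultures between about 8 and 72 hours.

You also need cell-surface extracts, made with 50% acetonitrile containing 0.1% trifluoroacetic acid. Pumilacidins, a 14 Da ladder around m/z 1050–1150, stay mainly on cells. Supernatants commonly show bacillibactin at 883.4, 905.4 and 921.4, which is too widespread to distinguish species.

Accept labels after checking medium blanks, adducts and fragmentation. If a product is missing across media, times and fractions, while the producer works and protein fingerprinting confirms identity, label it "not detected under these conditions."

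Too few strains have been characterized to say how common nonproducers are. Check each peak's consistency among your own isolates, and never let its absence alone exclude a species.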